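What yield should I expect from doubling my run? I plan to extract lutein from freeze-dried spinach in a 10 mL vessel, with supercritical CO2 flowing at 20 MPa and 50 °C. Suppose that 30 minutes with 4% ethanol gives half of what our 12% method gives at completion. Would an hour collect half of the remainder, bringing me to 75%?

Best answer: Your word "remainder" takes the destination as known. Once you dictate part of a model, its other parts bend to accommodate the data. Animal-tracking models do this when told that noise is strictly bell-shaped: they account for stray frames by inventing changes of behaviour.

Here you have dictated the plateau, so the rate bends. Your one point could equally belong to a fast extraction that is almost finished, in which case 75% is too optimistic.

Weaker supercritical fluid can give a lower plateau. If your curve has already flattened, doubling multiplies yield by roughly 1.1, giving about 55%. But the literature is mixed, and weaker runs sometimes keep going and nearly catch up, so I can't promise either outcome for spinach. Take timed fractions for at least an hour at each ethanol level, using a calibrated assay, and give each curve its own plateau. Then multiply your 50% by the gain measured between 30 and 60 minutes at 4%.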